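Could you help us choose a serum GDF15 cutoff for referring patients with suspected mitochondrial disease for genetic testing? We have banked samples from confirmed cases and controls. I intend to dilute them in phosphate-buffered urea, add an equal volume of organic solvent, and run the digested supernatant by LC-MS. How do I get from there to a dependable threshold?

Small serum proteins stay dissolved at acetonitrile levels that precipitate albumin, provided salt is low. Your phosphate undermines that separation, so the cutoff could reflect extraction losses. Your 50% solvent also leaves excess albumin.

Instead, mix one volume of serum, one of pure water and three of acetonitrile, making 60%. Drop the urea, because acetonitrile already loosens protein structure. Sonicate, centrifuge and dry the supernatant. Before calculating any threshold, check replicate precision and establish recovery by adding intact GDF15 before precipitation and, separately, afterwards.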